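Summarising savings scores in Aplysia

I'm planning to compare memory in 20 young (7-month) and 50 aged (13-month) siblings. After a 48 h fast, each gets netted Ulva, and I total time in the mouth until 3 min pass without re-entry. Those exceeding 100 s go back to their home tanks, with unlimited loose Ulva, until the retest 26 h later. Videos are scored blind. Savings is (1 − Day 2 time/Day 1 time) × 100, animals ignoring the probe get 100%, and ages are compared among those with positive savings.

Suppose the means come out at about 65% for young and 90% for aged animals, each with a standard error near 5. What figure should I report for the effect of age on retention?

Let's put the two sessions side by side. Before training we have 48 hours without food, but before retesting we have 26 hours of unlimited Ulva. Aplysia can fill its gut within hours, and that distension suppresses feeding. A full animal may ignore the probe and score 100% while remembering nothing, or abandon it early and also score well.

Could that produce 25 points? If responders average 65% at both ages and all young animals respond, we need 25/35, or roughly 70%, of aged animals to ignore the probe. Fewer would suffice if satiety also shortened responses. That is plausible after free feeding, especially if growing juveniles regain their appetite sooner than senescent animals. The 100 s criterion only establishes motivation on Day 1.

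We also discard zero and negative savings, removing the animals with the poorest apparent retention. For scores between 0 and 100 averaging 90, the standard deviation cannot much exceed 30. With a more realistic value of roughly 20, a standard error of 5 implies only about 16 of the 50 aged animals remain.

We therefore have no retention effect to report. The 25-point difference, with a standard error near 7, describes selected animals and more likely reflects appetite than better memory with age. We should repeat with food withheld until retest, confirm afterwards that animals will bite a different palatable food, and include untrained controls at each age. We should keep negative savings and report non-responders separately.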